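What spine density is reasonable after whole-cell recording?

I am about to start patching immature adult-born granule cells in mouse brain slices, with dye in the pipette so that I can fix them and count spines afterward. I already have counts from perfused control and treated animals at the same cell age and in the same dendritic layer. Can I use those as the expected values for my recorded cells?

Copying those values could make your prediction nearly twice too high. Adjusting upward because CA1 gains spines after slicing would make it worse, since that finding comes from different, unpatched neurons. Your cells can show roughly 45% fewer spines even when the fill is excellent, possibly because new spines retract.

Start with expected filled density = perfused density × 0.56. Support for that number is limited, so run a few controls both ways and substitute your own filled-to-perfused ratio. Keep treatment comparisons within one preparation. The reduction seems proportional, so fold changes carry over better than spines per micrometer.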